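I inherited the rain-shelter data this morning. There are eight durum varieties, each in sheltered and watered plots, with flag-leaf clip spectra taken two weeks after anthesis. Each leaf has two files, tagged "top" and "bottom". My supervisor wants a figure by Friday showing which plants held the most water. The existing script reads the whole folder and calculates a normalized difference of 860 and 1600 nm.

Those tags matter, so I won't pool yet. I expect "bottom" to score wetter, being brighter at 860 nm and dimmer at 1600 nm, while 1400 and 1900 nm should favor "top". Flipping a leaf cannot change its water, so I suspect anatomy or dry matter. I'll calculate bottom minus top for each leaf and test that difference within and between treatments. Then I'll invert PROSPECT for equivalent water thickness. It should ignore orientation, but that is thinly established, so it gets the same test. If it passes, it goes in Friday's figure.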